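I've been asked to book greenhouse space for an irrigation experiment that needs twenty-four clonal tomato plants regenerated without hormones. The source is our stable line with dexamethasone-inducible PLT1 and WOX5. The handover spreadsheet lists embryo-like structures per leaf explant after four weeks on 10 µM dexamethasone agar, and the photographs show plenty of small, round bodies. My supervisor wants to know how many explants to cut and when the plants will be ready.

Both answers depend on rooted plants per explant, and this spreadsheet can't give me that. Those round bodies are globular structures, and in these tomatoes the ones raised on 10 µM dexamethasone agar arrest before making cotyledons. If I scale up from their numbers, I could be booking an empty bench.

I need a pilot that induces only a spot on each leaf, using an alginate bead. That means settling for fewer embryos in order to get some that develop.

For the beads, I'll drip sterile 1.6% alginate, 10 µl at a time, into excess 1% calcium chloride. They then need over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8, followed by a second bath of that medium with 10 µM dexamethasone. First true leaves will go on plates lacking hormones and dexamethasone, with the bead sitting on the adaxial side, facing the lid.

There are no established figures for loading or exposure. I'll guess two hours in plenty of solution and one bead per leaf until embryos show, which should take about four weeks. Unresponsive leaves will get fresh beads. Packed, stalled globules would send me toward shorter exposure or weaker loading. As embryos become cotyledonary, I'll detach them and continue without inducer.

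I have no measured conversion rate to borrow, so I'll record cotyledonary embryos and rooted plants per explant myself, with solvent-only beads and a few leaves on dexamethasone agar as checks. The number to cut will be twenty-four divided by the pilot's rooted plants per explant, plus a margin for losses.

I'll tell my supervisor to allow roughly eleven weeks from induction to shoots for each round, with more time for establishment in soil. The booking stays provisional until the pilot has rooted.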